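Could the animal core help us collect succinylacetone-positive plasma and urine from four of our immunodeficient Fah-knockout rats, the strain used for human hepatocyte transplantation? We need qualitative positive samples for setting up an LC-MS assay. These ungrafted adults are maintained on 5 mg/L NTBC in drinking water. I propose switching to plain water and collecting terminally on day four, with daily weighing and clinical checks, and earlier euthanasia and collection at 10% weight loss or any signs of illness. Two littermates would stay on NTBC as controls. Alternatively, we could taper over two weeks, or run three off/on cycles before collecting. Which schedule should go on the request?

The LC-MS will register succinylacetone in whatever plasma and urine it receives, and here that only has to mean a recognisable positive in real matrix. For that, NTBC must wear off, tyrosine must flow through to the missing Fah step, and the resulting metabolite must reach blood and urine. Neither a steady concentration nor established liver disease is required.

Is four days long enough? This is the least certain link, because NTBC binds its target tightly and inhibition can outlast the drug in plasma. However, 5 mg/L is a modest maintenance dose, and complete recovery of the enzyme is unnecessary. Dietary tyrosine arrives continuously, so even partial recovery feeds a pathway whose exit is blocked. Succinylacetone should rise ahead of overt illness, and LC-MS needs very little of it.

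Could anything about these animals remove the signal? Transplanted hepatocytes would supply Fah, but these rats are ungrafted. Their immunodeficiency does not interrupt tyrosine breakdown. The treated littermates may show traces of succinylacetone, but they remain useful low comparators for a qualitative assay.

Could abrupt withdrawal make the rats ill before collection? Acute liver and kidney injury is a real risk. The proposal already limits it with a short interval, daily checks and euthanasia at 10% weight loss or any illness. An animal reaching that endpoint through withdrawal would very probably be positive, so early collection would still serve the purpose. Having four animals also allows for a weak responder or an empty bladder.

What would the longer schedules buy? A taper prolongs partial inhibition, delaying the very accumulation you want. Cycling is useful for keeping animals alive while repeated injury gives grafted cells an advantage, but there is no graft to favour, and each return to NTBC would suppress succinylacetone again. Both add time and welfare cost without making the samples more useful.

Put the schedule you proposed on the request: plain water, terminal collection on day four with the stated early endpoints, and two littermates kept on NTBC.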